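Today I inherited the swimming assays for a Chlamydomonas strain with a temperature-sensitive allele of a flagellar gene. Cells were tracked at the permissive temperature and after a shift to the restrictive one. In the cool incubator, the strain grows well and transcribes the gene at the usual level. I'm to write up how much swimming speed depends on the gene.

A quick warm-versus-cool ratio would understate the gene's role if the cool cells already swim slowly. The altered protein is there at both temperatures, and healthy growth and transcription don't show that it works fully.

I'll track wild type, the mutant and the mutant carrying a normal copy under its own promoter, at both temperatures. Slow swimming in the cool that this copy rescues counts as the gene's effect. For the total, I'll divide the warm mutant's speed by warm wild-type speed, which also allows for temperature itself.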